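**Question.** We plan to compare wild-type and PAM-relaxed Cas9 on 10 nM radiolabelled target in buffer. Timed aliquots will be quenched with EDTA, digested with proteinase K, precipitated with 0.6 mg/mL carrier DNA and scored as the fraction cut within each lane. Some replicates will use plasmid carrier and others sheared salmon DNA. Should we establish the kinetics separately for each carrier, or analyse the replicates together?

**Model answer.** Uneven gel loading is the usual worry, but scoring within each lane cancels it.

Two bulk materials are being treated as equivalent by weight, which is risky if they draw unequally on a limited reagent. Extra consumers can mute a response, as dense fungal growth possibly does by spreading a bacterial pigment inducer too thinly. In a Cas9 reaction, sheared genomic DNA suppresses wild-type amplitude far more than plasmid does, and can abolish detectable cutting by relaxed variants.

That requires the DNA to meet working enzyme. Here the carrier enters after magnesium has been chelated and Cas9 digested, when the fraction cut is already fixed. Neither carrier can compete, so take the second course: precipitate with either, and analyse each enzyme's replicates together.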